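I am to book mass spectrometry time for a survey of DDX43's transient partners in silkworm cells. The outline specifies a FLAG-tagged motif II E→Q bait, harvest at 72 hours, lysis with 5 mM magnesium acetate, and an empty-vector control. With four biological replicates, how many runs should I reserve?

Eight, if the bait works, but that assumes that a disabled enzyme keeps its partners. A mutation can stop turnover while leaving a protein in a state that binds them poorly, and replicates would only repeat the loss.

E→Q traps Vasa complexes. In DDX43 it clamps RNA when ATP is present, yet recovers less Argonaute than wild type. Evidence covers only that partner, but my list could consistently omit real ones.

So I'll start with full-length wild type and try stalling it at lysis, with 1 mM EDTA replacing the magnesium that hydrolysis needs, no added ATP, and EDTA in every wash. A pilot blot will compare this with magnesium alone and magnesium plus ATP, scoring Argonaute per recovered bait. Since nucleotide recruits some helicase partners and displaces others, I'll reserve sixteen runs: bait and control, with and without nucleotide, four times each.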